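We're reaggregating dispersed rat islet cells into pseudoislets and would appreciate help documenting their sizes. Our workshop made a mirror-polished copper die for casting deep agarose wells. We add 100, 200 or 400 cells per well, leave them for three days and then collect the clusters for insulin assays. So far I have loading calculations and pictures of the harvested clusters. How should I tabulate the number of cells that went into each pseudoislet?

Use separate columns for cells loaded and cells incorporated, because the first only limits how large the second can be. Separating even a polished die from agarose can leave flaws that physically catch cells. As many as half may miss the cluster, and you cannot rely on three days to bring most of them down. A "200-cell" pseudoislet could thus be nearer 100. This estimate is tentative, particularly for islet cells, so don't rescale your old data with it.

On your next preparation, keep the cells gently stirred and count around ten trial aliquots per dose. Set an early reference time and scan several wells per casting batch through their whole depth, tallying cells that haven't joined. Do this in the intact wells, ideally spares with fluorescent cells, since harvested clusters cannot show what was left behind.

Incorporated cells equal the delivered count minus that tally. Divide by delivery for collection efficiency, and verify by counting nuclei in a few fresh aggregates. Include the standard deviation, well number and reference time. Label earlier runs "incorporation not measured."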